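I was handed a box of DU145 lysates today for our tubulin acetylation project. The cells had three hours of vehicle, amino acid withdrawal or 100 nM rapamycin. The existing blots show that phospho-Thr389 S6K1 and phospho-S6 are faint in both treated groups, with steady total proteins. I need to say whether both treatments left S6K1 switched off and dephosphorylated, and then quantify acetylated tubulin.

I will accept both groups as inactive and dephosphorylated at Thr389, and quantify as usual. I would hesitate with PF-4708671, which stops catalysis while driving Thr389 phosphorylation up, and so may remove the form of S6K1 that supports acetylation. But these cells got rapamycin. It acts upstream on mTORC1 and lowers that phosphorylation just as starvation does, so the faint bands mean what they appear to mean. I will divide acetylated by total α-tubulin, normalize to vehicle and report whichever direction I find for each treatment.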